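Cell biologists who grow cancer cells on fluorescent gelatin tend to assume that every dark gap has been digested. Some cells, however, tear and fold the coating, probably by pulling harder on it, and counting those gaps exaggerates digestion. A pattern attributed to local chemistry can thus be drawn partly by mechanical force.

**Worked case**

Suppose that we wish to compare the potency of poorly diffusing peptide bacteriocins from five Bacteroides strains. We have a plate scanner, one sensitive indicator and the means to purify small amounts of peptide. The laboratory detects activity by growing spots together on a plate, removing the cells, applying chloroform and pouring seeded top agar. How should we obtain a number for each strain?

Any number taken from those plates would come from a surface layer that has been subjected to drag. When force exceeds adhesion, material moves, and the affected area reflects handling as well as activity. The peptide stands in for the gelatin, and flowing agar for the pulling cell. Measuring cleared area could therefore make a widely smeared peptide seem potent, or add its effect to another strain's total. There is one difference: tears are false digestion and can be excluded, whereas outlying clearing may be true inhibition.

These peptides can give irregular streaks and detached patches far from their producer, apparently swept there by the overlay. Neither area nor nearness is a dependable guide. Use poured overlays only to establish activity, with one strain per plate and a producer-free control. For the number, spot about 5 µl of serially diluted peptide onto an overlay that has already solidified, and report the lowest concentration that inhibits. Include a solvent control, since even mild acid can suppress the indicator.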